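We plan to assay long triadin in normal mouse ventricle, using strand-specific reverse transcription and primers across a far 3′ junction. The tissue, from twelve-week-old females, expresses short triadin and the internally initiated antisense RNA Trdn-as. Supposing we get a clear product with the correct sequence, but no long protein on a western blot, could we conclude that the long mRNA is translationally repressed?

Your inference assumes that a fragment has only one possible source. When a marker has overlooked sources, their properties get assigned to the expected one. Even Ucp1-CreERT2, a gene-deleting tool regarded as specific to brown fat, also acts in a few brain cells that routine surveys skip.

In heart, the Trdn-as promoter additionally makes a non-coding sense RNA, which splices an unannotated first exon onto the distal exons. It has your strand, junction and amplicon sequence, so you could be proposing repression of an mRNA that is barely there.

First measure with a forward primer upstream of that promoter, crossing the splice from shared exon 8 sequence into skeletal-specific exons 9–10. Because intermediate isoforms can amplify too, confirm the full-length message by long-range PCR before investigating its translation.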